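A chromatin researcher would naturally assume that depositing new histones at a repaired DNA break raises the acetyl mark they carry. In yeast the mark can stay flat, probably because enzymes erase it as fast as it arrives.

Surface staining for a fat transporter can similarly mislead. Among chilled mouse abdominal macrophages, the dimmer cells take up more fat when warm, possibly because they bring hidden transporter to the surface. The mechanisms differ, but each mistakes the amount in one place for the traffic through it.

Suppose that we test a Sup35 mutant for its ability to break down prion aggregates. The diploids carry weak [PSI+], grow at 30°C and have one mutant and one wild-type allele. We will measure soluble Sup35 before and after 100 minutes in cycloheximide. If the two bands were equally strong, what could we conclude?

Here too, a level stands in for a flow, and any inflow is invisible when an outflow matches it. Released monomer corresponds to the arriving histone mark, and capture by aggregates to its erasure. As with the macrophages, only one compartment is inspected. Concluding "no disassembly" could therefore discard an effective mutant.

In weak variants, capture continues without synthesis and normally lowers soluble Sup35. Equal bands may mean that extra release has cancelled this decline. To decide:

1. Include a strain with two wild-type copies, the same variant and matched total expression.
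2. Split at least five cultures per strain between cycloheximide alone and cycloheximide with 3 mM guanidine, which inhibits Hsp104.
3. Calculate each after/before soluble ratio, taking wild type, rather than 1, as the reference.
4. Infer enhanced disassembly only if the mutant's ratio is significantly higher and guanidine restores its decline.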